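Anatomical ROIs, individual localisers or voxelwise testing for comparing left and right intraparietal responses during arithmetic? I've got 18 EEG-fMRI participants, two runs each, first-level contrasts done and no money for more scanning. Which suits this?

I'd use anatomical ROIs. You have a specific regional question, and they give you one test using both runs, with no further scanning.

Take hIP1, hIP2 and hIP3 from the Julich atlas, combined into one mask per hemisphere, and fix the definition before looking at results. Extract each person's mean arithmetic minus control contrast from both masks, then run a paired t-test and report the difference with its confidence interval. With 18 people you have 80% power for an effect of about dz = 0.7, so a null result won't establish symmetry.

The alternatives suit different aims:

- Individual localisers are better if peak locations vary a lot between people. Without a separate scan, select the top 10% of voxels in each mask from one run, measure them in the other, then swap and average. This needs run-specific contrasts and is noisier, so I'd make it the secondary analysis.
- Voxelwise testing is better for asking where along the sulcus the asymmetry lies, but costs power. Normalise to a symmetric template, subtract left-right flipped contrast images from the originals, and use small-volume correction.

Before extracting, check that both ROIs fall inside everyone's first-level mask and have similar temporal SNR. EEG leads can darken one side enough for SPM to discard cortex, mimicking lateralisation, and your existing contrasts hold no data for discarded voxels. If there are holes but the mean EPI shows usable signal, refit with a lower masking threshold and an explicit brain mask, then compare with matched coverage. Also check that button presses are matched between conditions, because right-hand responses can inflate left parietal activity.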